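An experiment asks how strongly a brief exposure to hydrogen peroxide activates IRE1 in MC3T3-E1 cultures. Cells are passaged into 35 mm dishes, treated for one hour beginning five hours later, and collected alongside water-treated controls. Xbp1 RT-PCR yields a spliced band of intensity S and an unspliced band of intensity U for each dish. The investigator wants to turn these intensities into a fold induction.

Start with the spliced fraction, f = S/(S + U), which counts splicing from every cause. At time t after plating, a control has f = b + p(t), where b is the resting level and p(t) is the contribution from replating. In this line, p(t) is substantial, peaks near 6 hours and is about zero by 24 hours. It tracks spreading, so omitting trypsin does not eliminate it.

Suppose peroxide adds an amount d. The measured fold induction is then 1 + d/(b + p(t)), whereas the desired quantity is 1 + d/b. Harvesting at hour 6 makes the denominator largest and pulls the result toward 1.

Subtracting the control recovers d only if the contributions add. Because f cannot exceed 1, that assumption may fail near saturation.

The dependable solution is to let p(t) vanish. Seed at least 24 hours before treatment, keep dishes subconfluent and on identical surfaces, and collect both groups together. Estimate b from a subconfluent culture undisturbed for about 48 hours, and wait longer if controls exceed it. Report the control fraction with the ratio.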